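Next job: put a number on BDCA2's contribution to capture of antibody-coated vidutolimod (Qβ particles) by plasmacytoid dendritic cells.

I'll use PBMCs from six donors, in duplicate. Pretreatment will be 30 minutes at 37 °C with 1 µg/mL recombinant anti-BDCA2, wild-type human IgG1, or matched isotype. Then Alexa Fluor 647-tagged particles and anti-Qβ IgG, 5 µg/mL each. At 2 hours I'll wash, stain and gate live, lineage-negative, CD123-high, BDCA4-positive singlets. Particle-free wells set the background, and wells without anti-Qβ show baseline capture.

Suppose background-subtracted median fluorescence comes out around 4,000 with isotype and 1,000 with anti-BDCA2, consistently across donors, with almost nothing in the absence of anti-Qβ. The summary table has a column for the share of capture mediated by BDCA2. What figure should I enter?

Let's follow one dendritic cell through the pretreatment. The antibody's arms bind BDCA2, and over 30 minutes at 37 °C the receptor clusters, signals and starts moving inside. Meanwhile, we have tethered a functional human IgG1 Fc to a membrane that also carries CD32a, the cell's Fc receptor for immune complexes. That Fc can engage CD32a, occupying it and drawing it inside along with BDCA2. When our particles arrive, the cell may be short of both receptors, and it stays that way through the two-hour incubation.

How much could that matter? We see almost no capture without anti-Qβ, so capture depends on the IgG coat, and CD32a is an obvious route. Losing it could plausibly explain much or even all of the drop. Our isotype doesn't control for this, because free monomeric IgG at 1 µg/mL barely engages low-affinity CD32a, whereas tethered IgG is at a very high local concentration. Agreement across donors wouldn't help, since each would experience the same effect.

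We might also wonder whether any bound antibody would hinder capture by crowding. Antibody on one receptor species is unlikely to cover enough membrane to exclude three quarters of the particles, so the specific Fc interaction is the much stronger concern.

Our arithmetic gives 1 − 1,000/4,000 = 75%, but we can only report that as “75% inhibition of capture by Fc-competent anti-BDCA2”. In the column for BDCA2's share, we should enter “not determined”. To get closer, we should compare the same clone in Fc-silent or Fab form, with and without Fc-silent CD32a blockade, and measure surface CD32a after pretreatment with a non-competing antibody. If inhibition largely disappears without the Fc, despite equivalent BDCA2 blockade or removal, it was mainly an Fc-receptor effect. Inhibition that persists with CD32a intact would support a BDCA2 contribution, though cooperating receptors need not have additive shares.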